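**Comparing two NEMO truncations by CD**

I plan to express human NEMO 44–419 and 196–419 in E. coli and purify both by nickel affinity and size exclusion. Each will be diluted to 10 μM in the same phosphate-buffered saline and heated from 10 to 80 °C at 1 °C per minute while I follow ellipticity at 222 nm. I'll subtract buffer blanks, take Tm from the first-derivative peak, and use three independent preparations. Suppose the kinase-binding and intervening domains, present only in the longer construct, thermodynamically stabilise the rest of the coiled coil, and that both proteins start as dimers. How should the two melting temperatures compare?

Let's follow both proteins to the cuvette. The nickel column can shed metal, and imidazole absorbs in the far UV, but size exclusion removes most of both. Nickel could also disturb the C-terminal zinc finger, but both constructs carry it and it contributes little helix. Chloride is tolerable at 222 nm in a short cell, and phosphate holds its pH well on heating.

The buffer also contains oxygen and no stated reductant. Only the longer construct has the N-terminal cysteines, including Cys54, which can crosslink the dimer. That could add several degrees, as a rough estimate, but it would probably widen the expected gap rather than reverse it.

We might also worry that the extra domains melt separately, so the derivative picks out a different transition. To reverse the order, they would have to melt early and dominate the signal. Since we are supposing that they stabilise the rest, a weak shoulder is more likely.

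So we expect 44–419 to have the higher Tm, although we can't predict by how much. Before assigning the whole gap to domain coupling, we should keep both proteins reduced with about 0.5 mM TCEP and check them on a non-reducing gel.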